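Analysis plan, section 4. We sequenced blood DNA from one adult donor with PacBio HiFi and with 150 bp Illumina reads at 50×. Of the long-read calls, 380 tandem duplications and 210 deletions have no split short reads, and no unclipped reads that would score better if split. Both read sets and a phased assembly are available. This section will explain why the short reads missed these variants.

Absent support cannot establish that a junction matches the reference. Most unsupported duplications are expected to have distinctive junctions that few correct reads cross, so we will measure both properties.

**Alleles.** For variants at least 4 kb apart, we will assemble allele-separated long reads with 2 kb flanks. Each consensus must contain one structural variant of the expected size, match at least three spanning reads closely, and leave no residual variants on that haplotype.

**Distinctiveness.** Expected support (ES) will be the fraction of breakpoint-crossing 150 bp windows that score better against the reference edited to carry only the variant than against the original.

**Coverage.** We will map the Illumina reads to each allele and count breakpoint crossings without mismatches or indels, using supported variants as the baseline.

**Reporting.** Class fractions will be given separately for deletions and duplications. ES below 0.3 indicates an uninformative junction. ES of at least 0.5 with under five perfect reads suggests poor sequencing. Variants low on both measures will be marked as such, and those high on both will prompt an aligner and caller review.

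**Check.** Reads simulated from the assembly at matching length and depth should rescue high-ES variants if sequencing is responsible.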